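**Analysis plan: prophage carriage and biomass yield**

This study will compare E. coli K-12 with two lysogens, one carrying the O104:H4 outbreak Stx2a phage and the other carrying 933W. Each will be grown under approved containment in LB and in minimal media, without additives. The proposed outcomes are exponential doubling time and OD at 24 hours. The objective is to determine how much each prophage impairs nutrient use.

The pairing of the outbreak phage with K-12 in LB needs particular attention. Some such lysogens double normally and then crash to approximately 10–30% of parental final OD, with induction the probable cause. Doubling time would miss this, and the endpoint would resemble poor nutrient use. We will not presume that 933W does the same.

We will record triplicate 24-hour curves for every strain and medium. A clear decline from peak OD that is absent in the parent will disqualify that endpoint as a growth measure.

Exponential starter and final samples (50 μL) will be boiled for 10 minutes for qPCR. Taking ΔCt as Ct(stx2a) − Ct(gapA), we will report 2^(starter ΔCt − final ΔCt) by order of magnitude. Declines accompanied by thousands-fold increases will be classed as probable phage lysis. Those with little increase will be referred for viable counts and microscopy.

Only reduced yields without a crash, and with copy ratios that are flat or do not follow the deficit across media, will enter the nutrient-use analysis.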